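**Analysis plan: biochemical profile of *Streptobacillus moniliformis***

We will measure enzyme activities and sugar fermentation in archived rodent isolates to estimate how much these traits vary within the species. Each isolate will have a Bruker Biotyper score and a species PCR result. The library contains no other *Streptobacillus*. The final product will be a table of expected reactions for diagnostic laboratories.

A table compiled straight from high scores could present differences between species as variation within one. A sister species can score 2.0 or more on such a library and pass the PCR too.

Isolates will therefore remain "*Streptobacillus* sp." until sequenced. Inclusion requires at least 99.8% identity to the type strain over nearly complete 16S, and membership of its cluster in a concatenated *groEL*, *recA* and *gyrB* tree (maximum likelihood, 100 bootstraps). Two-way average nucleotide identity will resolve borderline cases at the 95–96% boundary.

The reason for the false match is unsettled. The relative may share many peaks and lack an entry of its own to compete, or it may be too similar for routine scoring even with one. Sequencing separates the species in either case, so the plan is unchanged.

Since laboratories report mixed outcomes, we will start by sequencing several high scorers with a confirmed control. This can reveal misidentification, though not its cause. Only confirmed isolates will contribute to the table.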